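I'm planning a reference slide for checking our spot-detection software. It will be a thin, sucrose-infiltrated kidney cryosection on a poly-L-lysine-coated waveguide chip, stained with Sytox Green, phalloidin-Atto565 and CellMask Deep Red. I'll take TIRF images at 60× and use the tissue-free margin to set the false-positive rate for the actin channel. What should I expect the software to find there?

You are treating an area without specimen as an area without label, after exposing it to several stains. But stains in combination can leave material on a support that stays clean with a single one. An evanescent field is brightest at that very surface, so such material is easily detected.

Expect dense bright spots in your margin's actin channel, though I can't say how many. The software would correctly detect them, and you would record them as its errors. If you then raised the threshold to suppress them, you would lose faint, real actin in later samples.

These spots appear on waveguides when phalloidin is used with CellMask, and not when it is used without. Why is unknown. Moving to Atto647N won't help, because both conjugates are affected.

Make the reference from two adjacent sections on separate chips. Stain the first with phalloidin at about 1:100 for 15 minutes, and wash twice for 5 minutes. Sytox Green can stay, since it combines cleanly. Confirm by eye that the margin is free of spots and the brush borders are labelled before running the software. Give the second chip CellMask at 1:2,000. Its margin will glow, because membrane dyes bind the chip, so illuminate through the waveguide until that glow reaches a plateau before taking the membrane image.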